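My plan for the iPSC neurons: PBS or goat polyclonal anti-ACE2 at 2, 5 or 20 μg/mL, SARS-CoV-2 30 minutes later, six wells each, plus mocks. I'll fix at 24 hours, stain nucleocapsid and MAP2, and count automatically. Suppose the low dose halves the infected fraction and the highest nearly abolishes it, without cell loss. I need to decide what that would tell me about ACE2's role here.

I start with what the count responds to, which is nucleocapsid in MAP2-positive cells. At 24 hours, bright staining throughout a cell body should mostly reflect new viral protein, and the mocks set the background. A fall without cell loss therefore suggests that fewer neurons became infected. If ACE2 were irrelevant, I would expect similar fractions at every dose, unless the antibody did something else.

Could goat IgG simply interfere with the virus, whatever its target? PBS doesn't control for that, so I need to consider the size of the effect required. The low dose is about 13 nM IgG and the high dose about 130 nM. Nonspecific binding would have to remove half the infectivity at the first and nearly all of it at the second. Ordinary nonimmune IgG is generally inert at these concentrations, and a goat immunised against ACE2 has no particular reason to make potent neutralising antibodies against spike. By contrast, this is a very reasonable range for an antibody occupying its receptor. A preservative such as azide is worth checking on the label, but near-complete suppression with intact neurons would be an unlikely result of the traces carried over.

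Could the antibody hide the signal instead? It binds ACE2 at the cell surface, so it should not mask intracellular nucleocapsid. An anti-goat secondary could detect it, but that would tend to add signal, and it is easily avoided by choosing primaries from other species.

I would read this result as good evidence that most infection of these neurons depends on ACE2, most likely as the entry receptor, even if its expression is low. Matched nonimmune goat IgG at 20 μg/mL would be a cheap confirmation, and I expect it would look like PBS. The result would not show that ACE2 acts without cofactors, identify the protease or entry compartment, or establish the same dependence in the brain.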